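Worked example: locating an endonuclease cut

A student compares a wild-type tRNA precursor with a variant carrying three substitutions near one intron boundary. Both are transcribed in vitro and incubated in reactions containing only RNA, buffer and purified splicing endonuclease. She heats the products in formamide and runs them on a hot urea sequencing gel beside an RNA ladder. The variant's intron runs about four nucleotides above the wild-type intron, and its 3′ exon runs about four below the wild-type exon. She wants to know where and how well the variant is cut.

Reading length from mobility requires that the RNA be unfolded. Small intron circles can fail this requirement because they may keep structure in urea. A few substitutions can slow such a circle without changing its junction, so circles must be sequenced before anything is said about cut position.

This reaction contains no ligase. The released intron and both exons are therefore linear, and the student can size them in the ordinary way.

1. List the lengths expected from normal cleavage for the 5′ exon, the intron and the 3′ exon. Substitutions add no nucleotides, so one list serves for both precursors.

2. Plot the logarithm of marker length against distance migrated, using markers that bracket the products, and read off each fragment. Terminal phosphates can offset short RNAs from the markers by about a nucleotide, so use the wild-type fragments as the closest reference.

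3. Check that the three lengths add up to the precursor length. When a cut moves, whatever one fragment gains must be lost by its neighbor.

4. Identify the boundary from the exon that changed. Here the intron gains about four nucleotides and the 3′ exon loses the same number, which places the new cut inside the 3′ exon.

5. Measure the extent of cleavage separately. With uniformly labeled RNA, subtract background and calculate the fraction cleaved as summed product signal / (summed product signal + remaining precursor signal). Compare replicate reactions at equal enzyme concentration and incubation time, and include a lane without enzyme to reveal degradation.

The student can report that the variant's 3′ cut lies about four nucleotides downstream of the usual site, together with the fraction cleaved. For these denatured linear fragments, the gel supports that conclusion directly.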